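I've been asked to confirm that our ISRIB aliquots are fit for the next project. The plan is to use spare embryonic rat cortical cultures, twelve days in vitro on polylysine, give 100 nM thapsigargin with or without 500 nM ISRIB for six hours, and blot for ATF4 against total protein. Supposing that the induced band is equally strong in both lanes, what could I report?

I'd be letting a single downstream response speak for everything the compound does. That works only if the responses move together in the cells at hand. Where a pathway forks, a drug may relieve one branch and barely touch the other, so watching the wrong branch makes a good drug look dead.

My two branches are general translation and ATF4, and my expectation of a faint band comes from cell lines. In rat cortical neurons at these doses, ISRIB can partly restore translation while ATF4 stays almost fully induced. Nobody knows why, and other labs' results are mixed, so I need to see what our cultures do. From the blot alone, I might throw away perfectly good aliquots.

All I could report, then, is that ATF4 didn't fall. By itself, it is an unreliable test of ISRIB activity in neurons. I'll treat HEK293 cells in parallel from the same aliquot, since active drug blocks ATF4 there. I'll also give some stressed neurons the PERK inhibitor GSK2606414 at 2 µM, to learn whether their ATF4 can be suppressed at all.

For translation, I'll label sister coverslips at five hours with 50 µM homopropargylglycine for 30 minutes in methionine-free medium, including a cycloheximide control, and detect it by click chemistry. If neuronal synthesis partly recovers and the HEK293 band fades, I'll pass the aliquots despite the persistent neuronal ATF4.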